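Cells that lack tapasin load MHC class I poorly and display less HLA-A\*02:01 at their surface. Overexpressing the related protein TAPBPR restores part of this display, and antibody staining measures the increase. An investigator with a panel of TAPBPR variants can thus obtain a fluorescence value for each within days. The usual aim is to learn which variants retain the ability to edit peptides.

The membrane anchor determines what those values mean. With its own transmembrane domain and tail, TAPBPR resides mostly in the ER and Golgi. In this form the TN6 mutant rescues broadly as well as wild type, although it does not bind folded MHC-I. The likely explanation is permissive chaperoning of partly folded molecules. Full-length rescue therefore cannot establish editing.

To assess the engagement of folded MHC-I that editing requires, join the luminal domain to the HLA-G transmembrane domain. This protein travels to the plasma membrane, and its wild-type version rescues while its TN6 version fails.

Validate both formats by calculating relative rescue, (mutant − vector)/(wild type − vector), with the matching wild type. TN6 should score high with the native anchor and near zero with the replacement. Persistent rescue by chimeric TN6 rules out an editing interpretation. Measure total and surface TAPBPR, and confirm conclusions with purified ectodomains.

These expectations derive from overexpression in a single cell line with HLA-A\*02:01. Other lines and allotypes need their own controls.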